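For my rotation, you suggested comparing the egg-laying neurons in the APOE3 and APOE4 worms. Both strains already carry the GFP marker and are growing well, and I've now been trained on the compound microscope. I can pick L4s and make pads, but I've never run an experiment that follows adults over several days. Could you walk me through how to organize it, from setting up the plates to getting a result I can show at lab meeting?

Run both strains side by side at 20°C, imaging fresh animals on adult days 1, 3 and 5.

- Pick about 120 well-fed, mid-to-late L4s per strain, 20 per seeded FUdR plate, and have someone code the plates. Tomorrow is day 1. FUdR prevents bagging (larvae hatching inside), which may distort neurons and kills the worst-affected worms.
- Keep 40 more per strain without FUdR, transferring daily to separate them from progeny. Record dead, missing and bagged worms.
- At each age, mount about 30 sterilized worms per strain in 10 mM levamisole. Take side-view z-stacks of the egg-laying neurons (HSNs) near the vulva with fixed settings.
- Before decoding, score axon path from soma to vulva. Normal axons run ventrally, directly or after an anterior stretch and one right-angle turn. Extra turns, 45° stretches and hooks are abnormal.
- Separately score gaps, swellings, branches and missing cells. APOE4 can dim GFP, so confirm losses with DIC optics.

Do three rounds, started on different days, and plot percent abnormal against age, showing each round. Check whether each score tracks bagging. Picking on Sunday puts imaging on Monday, Wednesday and Friday.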